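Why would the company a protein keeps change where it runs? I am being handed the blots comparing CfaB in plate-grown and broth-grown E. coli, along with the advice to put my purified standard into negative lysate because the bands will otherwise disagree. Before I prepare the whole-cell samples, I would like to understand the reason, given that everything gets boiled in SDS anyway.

The straight answer is that the component and mechanism are unknown. The effect itself is consistent: CfaB in E. coli whole-cell lysate runs above CfaB from purified fimbriae, and adding lysate brings the purified protein to about the same height. So I need no modification to explain that gap.

Boiling in SDS does not make mobility a pure measure of mass. Salt, lipids, detergent and load can all affect it. Fortunately, a matched mixture covers cellular material, suspension buffer and total load at once, so I need not choose among them.

I will bring the plate-grown cells, broth-grown cells and a CfaB-negative strain to one density in one buffer. One portion of negative lysate gets 500 ng of purified CfaB, and another stays plain to show background. A separate tube gets 500 ng without lysate. Everything is mixed 1:1 with 2x Laemmli buffer and loaded in equal volumes. I will put the two standards side by side and judge both cultures against the mixed one.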